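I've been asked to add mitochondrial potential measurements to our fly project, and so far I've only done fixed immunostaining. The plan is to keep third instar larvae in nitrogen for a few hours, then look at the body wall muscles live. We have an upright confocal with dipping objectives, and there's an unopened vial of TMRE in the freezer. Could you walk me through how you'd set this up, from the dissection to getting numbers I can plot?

I'd use a larval fillet, and practice on normoxic animals first. The main catch is that dissection and loading reoxygenate the tissue, so you'll be measuring recovery after anoxia.

- Dissolve the TMRE in DMSO at 1 mM and freeze aliquots in the dark.
- Expose larvae to humidified nitrogen, staggering them so each is imaged at the same interval afterward. Alternate with air controls.
- Pin each larva dorsal side up on Sylgard in calcium-free HL3.1 saline to limit contractions. Cut along the dorsal midline, remove the organs and brain, and pin it flat without touching the muscles.
- Load with about 20 nM TMRE for 20 to 30 minutes and leave it in the bath, since the signal needs equilibrium. It won't survive fixation.
- Image muscles 6 and 7 in segments A3 and A4 with a 40x or 60x dipping objective, using low 561 nm power and collecting around 570 to 630 nm. Keep depth and settings fixed, and skip damaged fibers.
- Finish with 10 µM FCCP for ten minutes, which should erase the mitochondrial pattern.

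In Fiji, measure background-subtracted mitochondrial intensity, ideally masking on mito-GFP. TMRE can stain protein aggregates in severely hypoxic C. elegans muscle, which may not apply to flies, but if bright puncta appear after anoxia, count them separately and compare intensity with and without them. Plot one average per larva relative to same-day controls, with about ten larvae per group across three days. To see anoxia itself, perfuse a loaded fillet with nitrogen-bubbled saline while imaging.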